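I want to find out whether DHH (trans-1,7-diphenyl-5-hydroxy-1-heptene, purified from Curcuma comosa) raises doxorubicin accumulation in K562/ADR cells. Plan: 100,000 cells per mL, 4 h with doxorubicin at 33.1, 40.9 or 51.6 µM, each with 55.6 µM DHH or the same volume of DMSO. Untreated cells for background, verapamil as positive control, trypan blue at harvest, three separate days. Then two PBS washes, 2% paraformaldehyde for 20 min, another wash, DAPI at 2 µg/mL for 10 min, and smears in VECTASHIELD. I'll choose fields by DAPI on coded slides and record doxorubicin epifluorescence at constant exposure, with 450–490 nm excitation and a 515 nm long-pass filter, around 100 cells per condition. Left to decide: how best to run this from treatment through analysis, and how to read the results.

Run the experiment as planned, and read a reproducible increase in fluorescence over the matched DMSO condition as increased doxorubicin accumulation.

Treat all conditions from one cell suspension each day, with equal final DMSO and staggered starts so that each gets 4 h. Take the trypan blue sample at harvest, then wash quickly in ice-cold PBS to limit efflux. Keep fixation times identical, protect the slides from light and image them the same day. Set the exposure so that the brightest condition, probably verapamil with 51.6 µM doxorubicin, does not saturate, and keep field selection under UV brief.

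Outline intact cells while the slides are still coded, measure mean cellular and nuclear intensity, and subtract the untreated-cell background. Average the roughly 100 cells to give one value per condition per day, so n is three. Analyse log intensities with dose and DHH as factors and day as a block, and report the DHH-to-DMSO ratio with its confidence interval.

Could DHH itself make cells brighter? It would have to absorb at 450–490 nm. Its largest conjugated unit is a styrene group, separated from the other phenyl ring by saturated carbons, so it absorbs in the ultraviolet, around 250 nm, and lacks the extended conjugation that makes curcumin fluoresce. This filter set will not excite it. DMSO does not fluoresce here either and is present in both arms, so neither can mimic accumulation.

Signal should rise with doxorubicin dose, and verapamil should raise it clearly by inhibiting P-glycoprotein. If DHH also raises it on all three days with comparable viability, DHH increases accumulation, which is consistent with reduced efflux but does not establish the mechanism. If verapamil works and the DHH ratio sits tightly around one, DHH has little effect at 55.6 µM over 4 h. If verapamil fails, a negative DHH result is uninformative and that run should be repeated.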